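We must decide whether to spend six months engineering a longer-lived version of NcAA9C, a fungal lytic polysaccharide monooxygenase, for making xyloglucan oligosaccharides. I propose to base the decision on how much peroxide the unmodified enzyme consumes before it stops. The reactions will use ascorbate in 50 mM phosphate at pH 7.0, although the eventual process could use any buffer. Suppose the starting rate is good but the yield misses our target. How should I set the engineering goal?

Measure the baseline in MOPS before setting any goal. On xyloglucan at pH 7.0, NcAA9C inactivates sooner in phosphate than in MOPS, and ascorbate reduces its copper about tenfold more slowly. Its initial rate on abundant substrate is unchanged, so a good start does not clear the buffer. You could spend months recovering lifetime that a buffer change would give you immediately.

1. Prepare 50 mM MOPS at pH 7.0 with 0.1 M KCl.
2. Start with 50 nM enzyme, 4 g/L xyloglucan, 100 µM H2O2 and 100 µM ascorbate.
3. Follow peroxide by electrode, recording the initial slope and the entire curve.
4. If consumption stops early, add fresh enzyme. Renewed consumption shows inactivation rather than reagent depletion.
5. Divide the peroxide consumed before that addition by the enzyme originally present, using molar amounts. If the peroxide ran out first, this is a lower bound, so supply further doses until the enzyme stops.

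Make MOPS the process buffer, and commission the engineering only for whatever shortfall remains against that baseline.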